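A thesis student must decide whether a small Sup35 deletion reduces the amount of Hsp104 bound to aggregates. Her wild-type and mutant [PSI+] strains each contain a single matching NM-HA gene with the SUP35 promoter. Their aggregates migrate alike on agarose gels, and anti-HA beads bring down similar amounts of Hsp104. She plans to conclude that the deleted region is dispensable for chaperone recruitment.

**Do her data support that conclusion?**

They show only that no difference is detectable with NM-HA present. The fragment enters the aggregates and can hide a mutation's effect, even as a single, natively driven, matching copy. Evidence for this comes from one deletion in one strain background and prion variant, so she cannot assume a hidden defect either.

**What must she do before another pull-down?**

She must compare aggregate sizes by semi-denaturing agarose electrophoresis in strains with no tracer, at matched protein levels. She should then make matching full-length versions with a small epitope between the M and C domains and run them beside the untagged pair. The tag is acceptable only if any shift keeps its direction and approximate magnitude.

**How should she then quantify recruitment?**

She finds the soluble fraction, s, by dividing the Sup35 signal entering an SDS-polyacrylamide gel after heating in SDS at 53°C by that after 100°C. With the validated tag, binding equals co-captured Hsp104 / [captured Sup35 × (1 − s)], which expresses it per unit of aggregated protein.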